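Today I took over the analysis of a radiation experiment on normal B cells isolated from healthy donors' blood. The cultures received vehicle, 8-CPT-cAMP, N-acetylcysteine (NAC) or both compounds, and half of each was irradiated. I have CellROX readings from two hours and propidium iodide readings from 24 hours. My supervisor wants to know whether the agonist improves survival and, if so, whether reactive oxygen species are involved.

This drug pair would worry me in B-cell precursor leukemia, where it causes apoptosis by itself and can pass for a loss of protection. These are normal blood B cells, however, and they do not show that interaction. I can analyze the NAC arms as they stand.

For each donor and treatment, I will calculate 1 − (irradiated viability / matched unirradiated viability). Any decrease produced by the agonist is protection. If NAC shrinks both that decrease and the CellROX signal, I will report support for ROS involvement.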